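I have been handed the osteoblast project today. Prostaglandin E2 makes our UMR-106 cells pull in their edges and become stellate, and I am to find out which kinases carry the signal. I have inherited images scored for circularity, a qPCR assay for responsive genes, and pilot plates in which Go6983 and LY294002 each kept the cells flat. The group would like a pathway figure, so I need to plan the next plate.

Most people would repeat the pilot, add viability tests and phosphoblots, and draw arrows through PKC and PI3K. But all those checks could pass with both arrows wrong. A drug can inhibit its kinase while holding cells flat through something else, and these two might share that something.

I will start by listing off-targets at our working concentrations. One overlap already stands out, since both compounds reportedly affect L-type calcium channels. That explanation needs functional channels, so I should check our cells for them.

My best use of wells is a chemically unrelated partner for each inhibitor. I will pair LY294002 with wortmannin at up to 1 µM, and Go6983 with a PKC pseudosubstrate, noting which isoforms it covers. If space runs out, I will study fewer pathways. I will also block the channel directly, using nifedipine and diltiazem in separate wells.

Every drug gets a titration with and without prostaglandin. If keeping cells flat takes far more drug than suppressing the kinase, I will suspect another target.

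Next come activators alone. I will use PMA for PKC, plus forskolin and 8-bromo-cAMP for the familiar cAMP route, following up with selective PKA and Epac activators and PKA inhibition. Activators tell me only about sufficiency, and PMA misses atypical PKCs.

I cannot trust a negative unless the drug kept working. Wortmannin decays in medium, so I will replenish it and check phospho-Akt through the last time point. I will score transcripts separately from shape, because preserved gene responses would suggest intact receptor signalling and separate branches.

A kinase earns its arrow when independent perturbations agree. If wortmannin suppresses phospho-Akt and cells still turn stellate, the LY294002 hit is probably off-target. A lone hit gets reported as drug sensitivity.

The channel faces the same standard, especially if the blockers need high doses. It stays provisional until I knock it down and measure whether the kinase inhibitors reduce calcium entry.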